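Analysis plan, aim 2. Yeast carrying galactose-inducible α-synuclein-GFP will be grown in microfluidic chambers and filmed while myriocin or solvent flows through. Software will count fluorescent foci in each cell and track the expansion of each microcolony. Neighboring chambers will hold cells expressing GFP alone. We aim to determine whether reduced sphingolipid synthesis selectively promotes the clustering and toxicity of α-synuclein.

We will also load cells expressing GFP ending in Ras2's last nine residues, a plasma membrane anchor, with matched vector, promoter and abundance. Sphingolipid disruption can make even this harmless protein punctate and toxic while sparing soluble GFP, so GFP alone cannot establish selectivity.

After confirming that anchored GFP is peripheral and harmless in solvent, we will divide each construct's growth in myriocin by its growth in solvent. Foci will be compared separately. Shared responses will be reported as general mishandling of membrane-targeted proteins. Only α-synuclein's excess over anchored GFP will count as potentially selective.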